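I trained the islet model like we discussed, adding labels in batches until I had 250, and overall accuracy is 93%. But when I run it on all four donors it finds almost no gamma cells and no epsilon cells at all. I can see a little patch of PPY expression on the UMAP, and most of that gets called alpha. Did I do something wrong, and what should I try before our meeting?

Probably nothing is broken, but your 250 labels likely include few gamma cells and no epsilon cells. A model cannot predict a type it has never seen, and 93% overall accuracy hides that. Count your labels per type to confirm.

Before the meeting, label 15 to 20 cells from the PPY patch across donors, choosing high PPY and low GCG. Search directly for GHRL-high cells and label any convincing ones, then retrain with balanced class weights. If gamma still gets called alpha, add the hormone genes as features, or annotate the patch by hand after checking for doublets.

Epsilon cells are usually well under 1% of adult islets, so finding only a handful, or none, is plausible. Bring the label counts, PPY and GHRL plots, and held-out recall for each type.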